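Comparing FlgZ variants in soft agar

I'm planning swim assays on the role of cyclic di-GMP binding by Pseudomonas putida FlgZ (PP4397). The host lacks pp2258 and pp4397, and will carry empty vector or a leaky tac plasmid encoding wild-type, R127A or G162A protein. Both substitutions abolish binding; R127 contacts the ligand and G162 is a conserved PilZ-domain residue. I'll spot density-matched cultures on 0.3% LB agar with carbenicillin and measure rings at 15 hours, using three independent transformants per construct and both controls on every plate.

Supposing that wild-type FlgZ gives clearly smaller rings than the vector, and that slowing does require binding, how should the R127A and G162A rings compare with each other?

I want to know what separates these two strains besides the ability to bind cyclic di-GMP, which both variants have lost. They share the host, plasmid backbone, promoter, antibiotic and plate, so differences in agar and incubation should largely cancel. The host also has no chromosomal FlgZ for either variant to interfere with.

Protein abundance might not cancel. R127 is a ligand-contacting side chain, whereas a conserved glycine may be needed for a tight backbone conformation, so G162A could fold less well and accumulate to a lower level. But would that change its ring? If slowing requires binding, a plentiful nonbinding protein fails to slow the cells, and a scarce nonbinding protein fails too. Even a large difference in abundance leaves both at the vector baseline. Instability would matter if I were using these rings to prove that binding is required, and an immunoblot would support that claim, but it does not alter the prediction when the requirement is given.

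For the rings to differ, one variant would need an additional effect, such as aggregating badly enough to slow growth. With only leaky expression of a small protein carrying one substitution, I think a burden large enough to show against the vector is unlikely. Nor does the different role of each residue imply a graded phenotype, since both substitutions are stated to abolish binding.

I therefore expect the R127A and G162A rings to be about the same size as each other at 15 hours. Both should resemble the empty-vector rings and be clearly larger than those produced with wild-type FlgZ.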